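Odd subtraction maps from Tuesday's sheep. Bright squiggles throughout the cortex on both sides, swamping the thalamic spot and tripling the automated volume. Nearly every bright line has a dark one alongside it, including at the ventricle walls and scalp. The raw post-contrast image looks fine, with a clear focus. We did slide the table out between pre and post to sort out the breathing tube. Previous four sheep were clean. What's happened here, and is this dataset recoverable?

This is misregistration, and it is very likely recoverable. The head probably shifted while you fixed the tube. Subtracting offset edges produces paired bright and dark lines, which your software counted as enhancement.

- Rigidly register the precontrast image to the postcontrast one with six degrees of freedom, using ANTs, FLIRT or similar and a mutual information cost.
- Use a brain mask, because the jaw, neck and tube move independently. Draw it by hand if human brain extraction tools fail.
- Resample once, then flick between the images to check the ventricle walls and sulci.
- Check intensity in untreated brain, since moving the table may have triggered a new prescan. Rescale to that tissue if needed, then subtract again.

The paired lines should largely vanish, leaving the thalamic spot and normally enhancing vessels and choroid plexus. A remaining smooth gradient calls for bias field correction. If edges persist, check that both scans had the same distortion correction, then try affine registration. Avoid nonlinear warping, which can distort the focus.

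Failing that, outline the spot on the raw postcontrast image against the opposite thalamus. Whichever method you use, run the previous four sheep through it too so the volumes are comparable. Next time the table moves before injection, repeat the precontrast scan.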